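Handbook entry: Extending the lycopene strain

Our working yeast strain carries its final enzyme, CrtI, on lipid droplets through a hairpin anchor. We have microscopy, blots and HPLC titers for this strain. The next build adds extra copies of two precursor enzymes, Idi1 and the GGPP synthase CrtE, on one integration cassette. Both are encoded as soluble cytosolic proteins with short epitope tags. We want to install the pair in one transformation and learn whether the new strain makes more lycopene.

Install both genes together and compare the result with the working strain.

Enzymes need screening one at a time when several are to be anchored on droplets. Anchored proteins appear to compete for that surface, so a combination can yield less than its best member. The penalty varies between labs and has to be checked against the best single fusion in such builds. Here, both additions stay in the cytosol. CrtI remains the only anchored enzyme, so no screen of anchors or orientations is needed.

1. Sequence the cassette before transformation. An error in either gene would make a disappointing titer hard to interpret.

2. Integrate it at a characterized neutral site. In parallel, put the marker alone at that site in the working strain, so that the control shares any effect of selection.

3. Confirm both junctions by PCR and keep at least three independent transformants of each build. A single colony may carry an unrelated change that affects production.

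4. Grow all cultures together from the same starting density, in the same medium and flask type. Aeration and growth phase both influence carotenoid accumulation.

5. Blot for the two epitope tags. This establishes that both added proteins are made at their expected sizes.

6. Harvest at the same time and record dry cell weight. Break the cells and extract in dim light until the pellet is colorless, because lycopene degrades readily and incomplete extraction understates titer.

7. Quantify by HPLC against a fresh standard. Report product per liter and per gram of cells, with the spread among transformants, so that changes in growth can be told apart from changes in content.

8. Adopt the new strain if it reproducibly beats the control and grows acceptably. Credit the gain to the cassette as a whole, since that is what was tested, and freeze stocks.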